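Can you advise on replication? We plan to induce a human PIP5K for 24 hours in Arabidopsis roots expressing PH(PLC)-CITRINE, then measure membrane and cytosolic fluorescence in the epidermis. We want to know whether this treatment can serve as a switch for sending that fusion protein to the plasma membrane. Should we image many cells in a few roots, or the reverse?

This resembles a risky design, in which a probe's movement stands for an upstream activity. Such designs miss cases where the activity occurs but the probe fails to follow. Indeed, this fusion can stay cytosolic in roots while the kinase raises PtdIns(4,5)P2 massively, so choosing lipid-rich lines requires direct lipid measurement.

That error needs an inference from location to lipid, though, and you aren't making one. The protein's location is your whole question. If it stays put, the switch doesn't work, however much lipid was made.

Go ahead with imaging, and favour more roots, since neighbouring cells aren't independent. Start with ten induced and ten mock roots on each of three days. Average the membrane/cytosol ratios of about five cells per root, and compare treatments using those root means, with day as a block.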